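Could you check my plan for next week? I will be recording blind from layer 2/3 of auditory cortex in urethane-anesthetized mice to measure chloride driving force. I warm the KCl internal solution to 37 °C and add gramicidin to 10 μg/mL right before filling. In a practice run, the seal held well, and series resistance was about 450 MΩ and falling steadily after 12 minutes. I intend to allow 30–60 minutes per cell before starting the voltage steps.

Keep your 30–60 minute allowance. Such waits become wasteful in vivo with warm, fresh gramicidin at 80 μg/mL, where useful patches open in about 10 minutes and those still above 100 MΩ reportedly never get there. You are using one-eighth of that concentration, so channels should accumulate more slowly, and your reading at 12 minutes is no reason to quit. Continue the test pulses while the seal holds, and run your voltage steps when resistance stabilizes below 100 MΩ. Move on if the seal deteriorates or the hour expires without adequate access.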